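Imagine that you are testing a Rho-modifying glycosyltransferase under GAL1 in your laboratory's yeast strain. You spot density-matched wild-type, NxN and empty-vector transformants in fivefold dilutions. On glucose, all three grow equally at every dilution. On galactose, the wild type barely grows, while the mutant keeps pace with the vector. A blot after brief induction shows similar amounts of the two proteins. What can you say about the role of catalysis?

You can say that inhibition on galactose depends on it. Let us walk through why the ordinary reading is the right one.

There are enzymes in this class for which that reading misleads. Their GAL1 constructs can reduce growth before any induction, and galactose then stops the catalytic mutant along with the wild type. In that situation, the useful comparison is on glucose, and someone who treats that plate as a loading control throws the answer away.

Now look at what you have. Your three glucose rows match all the way down the series. The uninduced construct has no visible effect, so this plate does serve as a loading control. Your vector grows on galactose, so the strain and medium are working. The mutant grows there while the wild type fails, and the blot shows that the mutant is not simply scarcer.

Score the galactose plate as usual, show the glucose plate beside it as the control, and write that the induced enzyme needs its catalytic activity to inhibit growth.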